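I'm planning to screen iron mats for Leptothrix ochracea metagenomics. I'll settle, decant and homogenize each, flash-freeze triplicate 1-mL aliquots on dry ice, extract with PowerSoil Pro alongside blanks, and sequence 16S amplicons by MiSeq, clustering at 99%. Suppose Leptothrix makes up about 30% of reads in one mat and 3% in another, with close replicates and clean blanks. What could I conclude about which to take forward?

PowerSoil Pro breaks cells by bead beating and chemical lysis, so they needn't arrive alive or intact. Could freezing skew recovery? It may rupture some cells, but their DNA stays in the aliquot and is recovered when you extract the whole thing. Both mats also get the same treatment, so freezing is very unlikely to create a tenfold gap.

With close replicates and clean blanks, I'd take the 30% mat forward. Read percentages aren't exact cell fractions, but that mat is clearly richer in Leptothrix relative to other bacteria and should give much better genome coverage for the same sequencing effort.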